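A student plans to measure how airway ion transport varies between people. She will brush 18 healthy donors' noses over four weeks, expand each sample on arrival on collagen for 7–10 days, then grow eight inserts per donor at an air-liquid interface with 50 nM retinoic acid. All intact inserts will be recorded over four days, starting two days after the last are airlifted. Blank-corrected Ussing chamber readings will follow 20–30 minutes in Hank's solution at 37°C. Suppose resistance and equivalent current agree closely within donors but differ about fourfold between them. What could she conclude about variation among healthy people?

Follow the first and last samples through her schedule. The first is brushed on day 0 and airlifted at roughly day 10, while the last is brushed around day 28 and airlifted at roughly day 38. Recording then runs from about day 40 to day 43. The earliest donor's cells have therefore had about a month at the air-liquid interface, and the latest donor's only two to five days.

That matters because the properties she measures are rebuilt in culture. Expansion leaves most ciliated and secretory cells behind and selects basal cells, which need roughly three to four weeks after airlift to form a mature epithelium. Meanwhile, tight junctions, cell composition, and ENaC and CFTR activity all change. Resistance reflects those junctions and channels, and equivalent current is calculated from voltage and resistance, so both carry culture age into the final number. Blank subtraction and equilibration in Hank's remove none of this.

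Could age account for a fourfold spread? A few days' difference among mature cultures probably would not, but she is comparing barely polarized layers with differentiated tissue, and severalfold changes over that interval are quite plausible. Close agreement within donors offers no protection, because each donor's eight inserts share the same age, brushing and expansion. She could obtain this pattern even if all 18 people had identical ion transport.

She could conclude that her preparations differ and that sister inserts are consistent, but not that healthy people vary fourfold. Donor and culture age are confounded, and age probably contributes substantially. She should record each donor at a fixed time after airlift, such as 28 days, or freeze the expanded cells and differentiate them together. Repeat brushings from several donors would then show whether the remaining differences belong to the person. Plotting existing readings against days since airlift could expose a trend, but would not reliably recover the true donor variation.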